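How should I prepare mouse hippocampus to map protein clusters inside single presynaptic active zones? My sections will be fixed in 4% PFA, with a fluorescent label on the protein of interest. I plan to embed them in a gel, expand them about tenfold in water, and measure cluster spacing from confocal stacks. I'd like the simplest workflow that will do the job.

A map made in a hurry, with softening cut out, could present tears and uneven stretching as real cluster spacing.

Softening is dispensable in a narrower case. Lightly anchored, PFA-fixed mouse brain in a high-acrylamide, low-acrylate gel expands about twofold in water without visible cracks. Even there, results differ between labs and a spare section needs checking. You want tenfold expansion, and highly expanded samples can suffer damage even after some softening.

So choose an established tenfold protocol for brain. Anchor and polymerize as it specifies, complete its full digestion or hot SDS treatment, and wash in water until the gel stops growing. Use labels that the protocol supports, at the stage it recommends.

Image one section before and after, use landmarks to find the actual expansion factor, and divide your measured distances by it. Validate nanoscale evenness separately, because a gel can look whole and still be distorted at the scale of an active zone. Go ahead with the standard workflow, including thorough softening.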